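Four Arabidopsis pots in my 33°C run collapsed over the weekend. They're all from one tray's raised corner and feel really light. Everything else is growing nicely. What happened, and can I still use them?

They almost certainly dried out. A raised corner sits above the water when you bottom-water, so those pots get less each time, and at 33°C a weekend is enough to finish off their reserves.

Stand them in 1 to 2 cm of room-temperature water for 30 to 60 minutes, until they feel heavy, then drain. Dry compost can repel water, so wet the surface gently too. Plants that can recover usually firm up within a day or two, and a firm green centre is promising even if the outer leaves die. If the centre is crisp or brown, discard them.

I'd leave all four out of the experiment even if they bounce back, because severe drought changes growth, gene expression and lipids, and you couldn't separate that from the heat effect. Record the exclusion as a watering failure. Survivors are fine for genotyping, or for seed if you move them to about 22°C. If this leaves you short of replicates, sow replacements now with their own controls.

Level the tray or replace it if it's warped, checking that a little water spreads evenly to every corner. Lift the neighbouring pots too, in case they were close to wilting, and see whether a vent blows on that spot. For future weekends, water late on Friday and use capillary matting fed from a reservoir.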